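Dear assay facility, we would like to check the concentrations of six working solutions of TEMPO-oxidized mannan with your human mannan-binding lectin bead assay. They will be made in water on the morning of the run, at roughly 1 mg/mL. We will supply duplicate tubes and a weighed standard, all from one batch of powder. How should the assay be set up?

Carboxylated mannan does raise the question of whether one buffer treats every sample fairly. A fixed condition can distort rankings, as when the better diluent for a platelet test depends on how long the blood has rested. With this lectin, 5 mM calcium can understate oxidized mannan against native mannan, and 30 mM or more partly closes the gap.

That requires materials with different needs, however. Your standard and samples are the same polymer, so calcium affects them equally. We will use our ordinary 5 mM buffer, run twofold dilutions of the standard from 100 ng/mL, and read your diluted samples from the unsaturated part of that curve.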